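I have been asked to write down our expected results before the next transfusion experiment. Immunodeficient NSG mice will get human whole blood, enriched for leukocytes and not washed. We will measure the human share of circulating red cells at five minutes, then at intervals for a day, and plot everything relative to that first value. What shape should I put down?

By five minutes, some of the human cells are already sequestered. With this product, my reference therefore sits in the trough. I might have drawn a dip and partial recovery, but the drop happens before my graph begins. Each point is 100 × later frequency ÷ five-minute frequency, so cells apparently coming back will push it upward. I'll predict values above 100% over two to four hours, with little left at a day. Evidence is sparse, so I won't name a height, and I'll check by sampling closely from minute one.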